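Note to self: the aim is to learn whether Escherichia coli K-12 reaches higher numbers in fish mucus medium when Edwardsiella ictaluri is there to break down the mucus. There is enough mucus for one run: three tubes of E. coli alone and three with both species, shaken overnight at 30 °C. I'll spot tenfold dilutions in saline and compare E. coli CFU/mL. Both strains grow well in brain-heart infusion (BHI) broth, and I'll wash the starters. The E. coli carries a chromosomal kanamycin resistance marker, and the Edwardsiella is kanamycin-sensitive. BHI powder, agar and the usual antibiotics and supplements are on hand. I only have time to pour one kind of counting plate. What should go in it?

The number you need is E. coli per millilitre, and half your tubes will also contain Edwardsiella, possibly in large numbers. Both grow in BHI, and only E. coli resists kanamycin, so BHI agar with kanamycin is the natural choice. With mucus for only one run, it is worth asking how that plate could give a false comparison.

The most plausible way is that living E. coli might fail to form colonies on it. Cells stressed by a night in mucus could recover poorly under an antibiotic, and if that stress differed between the single and mixed cultures, a difference in recovery would look like a difference in growth. But the usual resistance enzymes are made continuously, BHI is a rich recovery medium, and nothing you describe suggests severe injury. I would expect any such effect to be small.

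Would plain BHI be safer anyway? Edwardsiella ictaluri grows slowly and dislikes 37 °C, so you could probably count E. coli first. However, you would be relying on colony size in small, crowded spots, with any mistakes inflating only the mixed cultures. That would mimic the very benefit you hope to detect.

The remaining worries are slight. A chromosomal marker should not be lost overnight. Spontaneously resistant Edwardsiella should be far too rare to appear at the dilutions you count, and those dilutions also thin out any carried-over mucus. Resistant E. coli are unlikely to shelter their neighbours much, because the enzyme works inside the cell. You will get no Edwardsiella count, but your question does not require one.

Pour BHI agar with kanamycin at the concentration normally used for this chromosomal marker, typically about 25 µg/mL, with no other supplements. Before committing the mucus, spot both washed starters on one of those plates to confirm that E. coli grows and Edwardsiella does not. I am quite confident that this will give you a fair comparison of the two conditions.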